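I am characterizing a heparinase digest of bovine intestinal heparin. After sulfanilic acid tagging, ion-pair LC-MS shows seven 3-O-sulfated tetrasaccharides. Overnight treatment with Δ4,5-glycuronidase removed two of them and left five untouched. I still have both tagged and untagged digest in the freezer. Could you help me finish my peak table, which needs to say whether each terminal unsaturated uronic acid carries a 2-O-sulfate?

The two cleavages support a free 2-OH, but leave the five survivors unassigned. Glycuronidase often spares 3-O-sulfated tetrasaccharides even when that position is unsulfated.

Treat fresh tagged digest with Δ4,5 2-O-sulfatase alone, beside an untreated aliquot. A 2-O-sulfated peak shrinks while a product 79.96 Da lighter grows at another retention time. An unchanged peak probably has a free 2-OH.

Then compare untagged spectra with known compounds of both types. Terminal 2-O-sulfation lowers the maximum near 232 nm by about 2 nm. Enter assignments where both tests agree, and mark the rest tentative.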